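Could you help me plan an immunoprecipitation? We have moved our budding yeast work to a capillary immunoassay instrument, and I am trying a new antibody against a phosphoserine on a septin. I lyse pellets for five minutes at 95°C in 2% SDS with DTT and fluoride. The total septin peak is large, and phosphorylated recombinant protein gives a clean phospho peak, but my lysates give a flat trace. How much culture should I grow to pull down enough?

Compare extractions before scaling up. Freeze two pellets from one culture. Process one as usual, and break the other with glass beads in cold Triton buffer containing fluoride, EDTA and protease inhibitors. Keep that sample unheated, including during instrument preparation. Run equal protein and compare phospho-to-total peak ratios.

Hot SDS can erase a phospho signal despite inhibitors while sparing total signal, so a pull-down could inherit the failure. Your recombinant control skipped extraction. Evidence for this loss is limited, so switch only if beads improve detection and phosphatase treatment removes the recovered peak.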